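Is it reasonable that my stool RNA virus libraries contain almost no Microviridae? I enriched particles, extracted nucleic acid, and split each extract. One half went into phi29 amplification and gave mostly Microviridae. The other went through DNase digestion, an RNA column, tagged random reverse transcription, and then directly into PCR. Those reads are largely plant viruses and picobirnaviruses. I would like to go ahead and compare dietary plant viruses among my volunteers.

Yes, that is the expected result, and you can proceed.

Microviridae can dominate tagged reverse transcription libraries when the input is total nucleic acid from enriched stool. Their single-stranded DNA is recovered even without a second-strand step, possibly because reverse transcriptase copies it and unused tagged primer carries into PCR. Reports on that behavior are mixed, so anyone using total extract should check it locally.

You, however, digested DNA after extraction, when the capsids were already open. Nuclease treatment before extraction spares packaged genomes, but your digestion could reach them. Leftover primer cannot amplify a template that has been destroyed, so the ordinary reading holds: one half shows DNA viruses and the other shows RNA viruses.

Trim the tags, remove host and ribosomal reads, and assemble. Map to your contigs plus RNA virus references that include plant viruses, check coverage along each genome, and compare volunteers after accounting for sequencing depth. Review your extraction blanks as usual, and report the values as relative abundances within the RNA libraries.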